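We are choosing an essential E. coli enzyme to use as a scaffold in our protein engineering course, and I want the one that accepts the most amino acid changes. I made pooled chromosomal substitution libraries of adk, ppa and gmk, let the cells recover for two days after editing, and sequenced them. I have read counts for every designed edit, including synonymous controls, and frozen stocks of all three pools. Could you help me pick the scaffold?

Grow all three pools for about 15 more generations and resequence before choosing. Cells with a ruined essential enzyme can remain detectable after two days, and they vanish at different rates for different genes. Your present counts could favour whichever library clears them most slowly.

Expand each stock overnight and sample generation zero. Passage three cultures per gene at OD600 0.5 or below, transferring roughly 1,000 edited cells per variant. Sum log2(final OD/starting OD) across passages, and sample at 5, 10 and 15 generations.

At comparable depth per variant, plot the fraction of edits with fewer than about ten reads against generations. Choose one endpoint where all three curves have largely flattened, extending growth if any is still rising.

Rank the enzymes by substitutions present at that endpoint divided by substitutions designed, and report how far each estimate fell from its recovery value. Check that synonymous coverage is similarly high in all three, so that poor editing does not decide the choice. If the leaders are close, confirm their order with independently built libraries.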